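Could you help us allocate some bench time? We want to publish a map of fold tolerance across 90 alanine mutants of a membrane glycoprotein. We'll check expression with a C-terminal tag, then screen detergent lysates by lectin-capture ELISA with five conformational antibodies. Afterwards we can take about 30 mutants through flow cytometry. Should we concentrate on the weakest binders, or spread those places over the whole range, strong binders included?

Poor expression masquerading as misfolding is the usual concern, but your tag will let you exclude mutants below about 40% of wild type.

What catches my attention is that one way of presenting the sample would decide who gets a second examination. When a first test can pass things that another would fail, rechecking its failures can remove false alarms, but can never uncover what it missed.

Your first test presents solubilized, lectin-selected protein, while your map will be read as describing protein in membranes. Mutants can bind well in the former state and lose the whole panel in the latter. Nobody has established why, and the evidence comes from a limited stretch of one protein complex. If you have such a stretch, following up weak binders alone would leave it marked as tolerant.

So take your second option. An ELISA pass doesn't demonstrate tolerance until it holds on membrane-associated protein. Give plenty of your places to strong binders, covering each structural region and including conserved and buried positions. Stain fixed, permeabilized cells with the same five antibodies, titrated on wild type, aiming for more than five times background. Apply one rule to both assays, flagging a mutant when every antibody falls below 50%.

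Then sort the mutants, region by region, into retained in both, impaired in both, and format-dependent, with replicates for those near the cutoff. For passes that never reach the cytometer, report retained ELISA binding and leave tolerance open.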